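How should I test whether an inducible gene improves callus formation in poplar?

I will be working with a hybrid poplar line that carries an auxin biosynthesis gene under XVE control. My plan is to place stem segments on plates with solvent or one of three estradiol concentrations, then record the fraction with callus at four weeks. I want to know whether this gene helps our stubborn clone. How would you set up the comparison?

Every segment in your plan carries the transgene, including the controls, and tissues can respond to very small changes in auxin. Any benefit the line has without estradiol would be invisible to you.

This happens in Arabidopsis mesophyll protoplasts, where uninduced XVE-YUC1 cells form callus more often than wild type, probably through a leak that supplies a little auxin. Strong induction removes the advantage, so induced versus solvent can make a useful gene look harmful. Whether your poplar behaves that way is something to check.

Cut matched segments from the untransformed parent clone and include them in every treatment: no addition, solvent, and each estradiol concentration. Keep solvent equal in all treated plates, score everything on the same day, and compare genotypes dose by dose.

Look at the solvent pair first, and assay those segments with transgene-specific primers. Altered callusing plus transcript fits a leak, which you should confirm in a second independent line. If the uninduced line matches the parent in expression and callusing, and estradiol leaves the parent unaffected, induced versus solvent is valid. If its callusing differs, use the identically treated parent as your reference throughout.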